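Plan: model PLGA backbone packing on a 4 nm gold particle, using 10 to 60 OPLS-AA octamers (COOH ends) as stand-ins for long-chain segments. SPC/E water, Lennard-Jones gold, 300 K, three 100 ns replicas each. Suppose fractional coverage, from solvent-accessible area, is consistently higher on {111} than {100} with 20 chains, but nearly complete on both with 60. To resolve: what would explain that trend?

Let's start with how much surface we have to fill. A 4 nm particle offers roughly 50 nm², and a flattened octamer covers roughly 1.5 to 2 nm². Twenty chains cannot cover everything, so their distribution can reveal a preference. Sixty supply about twice what a monolayer needs, so even the less favourable sites can fill.

Why would {111} fill first? With Lennard-Jones gold, adsorption reflects dispersion contacts and the cost of displacing water. The close-packed {111} face gives a flat backbone many contacts, while the more open {100} face has hollows where small water molecules can sit more snugly than a chain can. The {111} facets may also accommodate whole chains more easily, depending on the particle's shape.

We should ask whether neutral acid ends create that preference, since real ones would be mostly ionised at physiological pH. Charging every octamer would certainly alter solubility and packing. But our octamers represent segments of long chains, where ends are rare and nearly all the contact comes from neutral esters. Charging them would add a charge density that the real backbone lacks. To cause the trend, the neutral ends would have to outweigh the many ester and methyl contacts per chain, which is unlikely.

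Could chains simply stick where they land? Exchange may be slow over 100 ns, but random arrival should give similar coverage per unit area, and would not readily favour the same face in every replica. Slow exchange mainly limits our ability to turn coverage into binding free energies.

The likeliest explanation is therefore preferential adsorption followed by saturation. With 20 chains, the scarce polymer occupies {111}, where replacing water is most favourable in this model. With 60, it also fills {100} and piles into outer layers. Both coverages approach their ceiling, which hides the preference without implying that it has disappeared.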